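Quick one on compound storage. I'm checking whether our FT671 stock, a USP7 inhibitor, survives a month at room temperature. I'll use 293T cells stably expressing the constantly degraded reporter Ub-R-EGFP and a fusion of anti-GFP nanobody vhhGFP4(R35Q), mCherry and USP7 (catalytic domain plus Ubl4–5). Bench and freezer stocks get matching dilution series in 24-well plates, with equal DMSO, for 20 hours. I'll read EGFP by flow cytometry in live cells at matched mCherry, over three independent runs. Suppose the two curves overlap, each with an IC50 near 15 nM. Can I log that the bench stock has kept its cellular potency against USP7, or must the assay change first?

What matters is whether a damaged stock could still give you the same curve. In your system, the nanobody brings USP7 to a reporter that would otherwise be destroyed, so inhibiting the enzyme should lower EGFP. FT671 binds the catalytic domain, which your fusion retains, and Ubl4–5 supports that domain's activity. The missing parts of USP7 therefore don't remove the drug's target.

The nanobody mutation and fusion abundance could affect the degree of rescue and the absolute IC50, but both stocks meet the same construct at matched mCherry. Any direct effect of nanobody binding on EGFP brightness is shared too, as is inhibition of endogenous USP7. General toxicity is a poor explanation for a response near 15 nM in live-gated cells with equal DMSO and comparable mCherry.

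Saturation could hide degradation if you compared only one high dose, but you are comparing dilution series through their midpoints. If half the compound had become inactive, you would need about twice the nominal concentration, moving the IC50 towards 30 nM. That holds even if abundant fusion protein soaks up some inhibitor, since only active compound does the titrating. Likewise, any breakdown during the 20 hours in medium should affect both series proportionally and preserve a starting difference.

An equally active breakdown product would escape this test, but that matters for a claim of chemical purity, and yours concerns cellular potency. Three independent runs won't resolve a loss of a few percent, though they are a reasonable basis for excluding one large enough to change your dosing.

Yes, log that the bench stock retained its cellular potency against USP7 after one month at room temperature, with an IC50 near 15 nM, indistinguishable from the freezer stock across three runs. I am confident in that reading, and the assay needs no change.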